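Dear Mira,

Read hastily, a flat six-day dose curve says that a cancer line resists inhibition of the enzyme MTAP. Some such lines prove very sensitive by day twelve, having possibly compensated for a while by making extra enzyme.

Likewise, the implantation signal LIF seems unable to rescue certain gland-deficient mice with weak progesterone responses when given on the standard day. Their uteri are merely ready a day late. Each time, a schedule built for quicker subjects writes off slower ones.

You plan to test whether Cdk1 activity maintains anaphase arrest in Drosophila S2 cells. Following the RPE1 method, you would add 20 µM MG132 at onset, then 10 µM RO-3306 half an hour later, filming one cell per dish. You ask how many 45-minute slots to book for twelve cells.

Your bookings assume that S2 cells keep pace with RPE1, but they are the slower subjects here. MG132 lags by roughly 30–60 minutes in them, probably through sluggish uptake. Every slot would show normal exit, with no arrest to release. Extra waiting or later dosing won't help, since cyclin B will already be gone.

Book sessions of about three hours. Mark many metaphase cells, take a baseline, add 20 µM MG132 and image every five minutes. Keep cells entering anaphase about 30–60 minutes later, and give RO-3306 after 30–60 minutes of arrest. The window is provisional and the yield unknown, so let your first session determine how many more you book.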